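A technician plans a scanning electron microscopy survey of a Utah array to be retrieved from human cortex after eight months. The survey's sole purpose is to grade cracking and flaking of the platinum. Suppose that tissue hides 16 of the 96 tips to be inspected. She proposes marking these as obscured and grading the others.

**When would the tissue's identity matter?**

It would matter if she were scoring fibrosis. Tip coverings from human cortex can include native pia, so she would first compare their vessels with a pre-implant photograph.

**Does it matter for this survey?**

No, because she is assessing only metal damage. Pia and scar both block the view, and either would lead to the same entry.

**How should she proceed?**

She should mark 16 tips as obscured, grade the remaining 80, and report damage as a fraction of those 80 visible tips.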